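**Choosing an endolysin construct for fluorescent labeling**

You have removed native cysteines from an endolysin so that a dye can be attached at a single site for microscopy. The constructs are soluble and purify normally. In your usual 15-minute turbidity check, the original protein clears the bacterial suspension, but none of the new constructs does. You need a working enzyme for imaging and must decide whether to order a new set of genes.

**Possible cause.** The check may have ended before lysis began. Cysteine substitutions can delay clearing by an hour or more while barely changing the eventual kill.

**What to do.** Before reordering, follow optical density for at least three hours, and longer for unfinished curves. Use equal protein concentrations, with and without 10 mM dithiothreitol, and enzyme-free cells in both buffers.

Correct for the controls' decline and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], which describes a fall from A1 to A2 centered at t0 with width τ. Compare both lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), with the original protein. Confirm killing by colony counts against untreated cells at one and three hours.

**How to decide.** A construct that lyses late is active and may serve if your imaging allows for the delay, although its timing will not represent wild type. Long lags do not occur in every endolysin, so traces may remain flat. In that case, record no lysis for the time and dose tested, and consider redesigning if the counts also show no killing.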